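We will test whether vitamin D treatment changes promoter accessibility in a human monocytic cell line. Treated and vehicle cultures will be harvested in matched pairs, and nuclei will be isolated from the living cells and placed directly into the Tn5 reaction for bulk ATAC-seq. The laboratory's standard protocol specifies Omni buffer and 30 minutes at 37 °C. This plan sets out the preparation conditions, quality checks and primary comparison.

A promoter-focused project would have reason to tagment at 55 °C if its nuclei had been fixed in formaldehyde, because heat improves transcription start site (TSS) enrichment in crosslinked material. Our nuclei go straight from living cells into the reaction. In native chromatin, the higher temperature reduces enrichment, so we will use 37 °C for every sample, as the protocol specifies.

For each library, we will report TSS enrichment as the maximum aggregate coverage near start sites divided by coverage 2 kb away. We will also report the proportion of mitochondrial reads and the proportion of nuclear reads within peaks. Peaks will be called on pooled data so that all libraries are scored against the same regions. Total depth will be at least the nuclear read requirement divided by the non-mitochondrial proportion.

The primary analysis will count fragments in promoter peaks and compare treatment with vehicle in a negative binomial model that includes harvest pair. We will report fold changes and control the false discovery rate at 5%.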